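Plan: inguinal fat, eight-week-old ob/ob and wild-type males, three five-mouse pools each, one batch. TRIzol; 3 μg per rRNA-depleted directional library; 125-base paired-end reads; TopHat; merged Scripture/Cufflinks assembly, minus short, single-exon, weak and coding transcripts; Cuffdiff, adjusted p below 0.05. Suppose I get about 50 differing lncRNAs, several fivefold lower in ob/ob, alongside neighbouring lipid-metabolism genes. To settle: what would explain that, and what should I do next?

I'll start with the scissors, which collect adipocytes along with stroma, immune cells and, unless I remove it, the inguinal lymph node. Obese fat has a different cell mixture, and loading 3 μg equalizes only total RNA. For dilution alone to give a fivefold fall, though, the adipocyte share of RNA would have to drop by 80%, which seems excessive at eight weeks and would drag down nearly every adipocyte transcript. Losing a small population, such as beige cells, could explain individual hits.

TRIzol also releases lipid, more of it from ob/ob tissue, which can spoil phase separation. That mainly costs yield or quality across the board, and I can't see it selecting lipid-metabolism loci. I'd simply remove the fat layer before adding chloroform.

Ribosomal depletion retains unfinished transcripts, so the assembler could turn a neighbour's read-through into a lncRNA that necessarily tracks it. Directional reads and discarding single-exon models remove much of this, leaving a few same-strand candidates to inspect.

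My likeliest explanation is therefore real, shared downregulation of lncRNAs and their neighbours as leptin-deficient adipocytes become enlarged and insulin resistant, with some contribution from cell composition. That would not show that the lncRNAs control those genes. Next I'd check transcript boundaries and confirm the strongest hits by junction-spanning qPCR in individual mice, comparing isolated adipocytes with the stromal vascular fraction. I'd then knock down those that remain lower within adipocytes and measure neighbouring genes and lipid storage.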